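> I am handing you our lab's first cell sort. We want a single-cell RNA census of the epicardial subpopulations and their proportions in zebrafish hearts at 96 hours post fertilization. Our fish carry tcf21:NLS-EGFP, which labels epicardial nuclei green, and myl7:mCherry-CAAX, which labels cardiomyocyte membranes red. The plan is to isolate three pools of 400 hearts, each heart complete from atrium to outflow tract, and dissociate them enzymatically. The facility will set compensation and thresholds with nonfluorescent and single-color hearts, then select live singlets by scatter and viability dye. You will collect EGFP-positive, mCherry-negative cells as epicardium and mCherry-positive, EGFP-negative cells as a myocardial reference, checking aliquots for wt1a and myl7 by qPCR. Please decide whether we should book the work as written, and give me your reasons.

Let's see first whether we run out of cells. At perhaps 50 to 100 labeled cells per heart, each pool holds 20,000 to 40,000. Even 5% recovery gives at least a thousand, so a subpopulation making up a twentieth would contribute fifty cells per replicate. That is enough, provided the losses fall evenly.

Would they? Cardiomyocytes probably outnumber our targets severalfold, they are fragile, and their red label sits in the membrane. Epicardium at this age lies directly against them. During dissociation, an epicardial cell could keep a torn patch of its neighbor, and an hour or so on ice would do little to clear it. If a cardiomyocyte is several hundred times brighter than background, just 1% of its membrane could make that cell red.

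I would like the facility's controls to catch this, but green-only hearts have no red membrane to donate, and compensation corrects only spectral spillover. A cell carrying a small fragment also passes as a live singlet. The qPCR would look excellent, since it tests the purity of what we kept.

Now the anatomy matters. The atrium and ventricle are myocardial, whereas the bulbus of the outflow tract is largely smooth muscle and lacks myl7. Its covering cells should stay comparatively clean. If chamber and outflow cells began at 80 to 20 and we rejected half the chamber cells, we would report 67 to 33, reproducibly in all three pools. I cannot tell how much carryover there will be, but the risk falls directly on the proportions we want.

There is also the reporter itself. From my knowledge of this tissue, tcf21 does not mark all epicardial cells, so our result will describe the tcf21-positive compartment.

I am fairly confident we should not book it as written. Let's book it to collect all live EGFP-positive singlets regardless of red signal, then remove true doublets afterward by their full cardiomyocyte expression program, tolerating trace myl7. The myocardial reference can stay as planned.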